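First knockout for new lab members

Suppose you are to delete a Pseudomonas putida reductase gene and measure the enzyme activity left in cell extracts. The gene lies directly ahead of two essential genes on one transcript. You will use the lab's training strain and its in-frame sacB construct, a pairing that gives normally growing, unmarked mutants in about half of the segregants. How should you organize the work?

A position upstream of essential genes matters when the in-frame allele cannot be recovered even though the gene is dispensable, as practical experience with P. aeruginosa lbcA indicates. Here, this exact allele comes out readily in this exact strain. It therefore leaves enough downstream expression for growth, and it is too common to be missed. The standard procedure applies.

1. Introduce the training construct and select for the vector marker. The plasmid cannot replicate in this host, so selection recovers integrants.
2. Grow an integrant without antibiotic, so that cells losing the vector through a second crossover can accumulate.
3. Plate on LB agar with 10% sucrose, which selects against cells retaining sacB.
4. Patch colonies to confirm loss of the vector marker, because sacB mutations also allow growth on sucrose.
5. Run colony PCR across the locus, since the second crossover leaves either the original gene or the deletion.
6. Freeze a purified isolate with the shorter product, and assay its extract beside the parent's.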